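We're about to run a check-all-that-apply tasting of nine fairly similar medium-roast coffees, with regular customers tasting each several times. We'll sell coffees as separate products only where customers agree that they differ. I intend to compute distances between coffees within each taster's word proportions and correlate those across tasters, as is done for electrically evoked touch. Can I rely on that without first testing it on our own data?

No. Its advantage has not been established for flavor, or for subtle differences with no sharp split, and your coffees involve both.

It is still the first thing to try. A customer who separates two coffees with "citrus" and one who separates them with "sour" get no credit for that from word correlations, whereas distances can capture the common contrast. The tasting itself can be your test.

1. Serve the coffees blind in random order, with enough repeats to divide each person's data in half.
2. Compute each taster's 36 Euclidean distances, omitting the diagonal.
3. Correlate tasters on distances and also on word proportions.
4. Compare both with shuffled coffee labels, overall and within any clusters.

If both sit at chance, inspect split-half reliability before deciding that customers disagree. If words perform equally well, use either. If distances beat words and chance only overall, base your products on the broad clusters. If they also win within clusters, give separate labels to the coffees that tasters consistently place far apart there.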